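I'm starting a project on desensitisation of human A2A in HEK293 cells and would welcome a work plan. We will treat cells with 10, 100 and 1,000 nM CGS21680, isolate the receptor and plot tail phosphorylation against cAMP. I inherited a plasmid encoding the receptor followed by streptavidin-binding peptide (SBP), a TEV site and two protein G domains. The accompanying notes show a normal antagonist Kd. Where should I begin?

Begin by recloning. Your inherited arrangement shifts the cAMP curve about twentyfold to the right even with a normal Kd, so the lower doses would understimulate it. The tail's length does not protect it from this cassette.

1. Place both protein G domains, the TEV site and SBP before the receptor, and restore its stop codon. Although the native N-terminus is short and has no signal peptide, this fusion signals like unmodified A2A.
2. Establish around three stable clones plus untagged controls. Match their Bmax values by antagonist saturation binding so that receptor reserve cannot flatter the fusion.
3. Obtain whole cAMP curves, extending beyond your three doses. Continue when EC50(tagged)/EC50(untagged) is approximately one, within the spread among clones, and maximal output is similar.
4. Purify from dodecyl maltoside extracts through IgG, TEV cleavage, streptavidin and biotin elution, with an untransfected control.
5. Measure surface delivery, because immature receptor from the endoplasmic reticulum will also enter your samples.

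Preserved cAMP signalling does not establish preserved phosphorylation, so confirm key changes on untagged receptor where possible.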